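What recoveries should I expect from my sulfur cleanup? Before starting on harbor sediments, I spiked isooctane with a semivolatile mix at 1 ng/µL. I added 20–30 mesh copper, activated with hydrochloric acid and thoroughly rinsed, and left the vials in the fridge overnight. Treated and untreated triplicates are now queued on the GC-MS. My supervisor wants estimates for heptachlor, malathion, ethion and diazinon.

Recoveries like these reflect how much pesticide survives contact with the metal's surface, and your coarse granules expose little surface per gram. Expect about 85–90% for all four, with only small differences between them. EPA Method 3660B might lead you to predict severe degradation, but its warning concerns fine powder and could leave your estimates tens of percentage points too low. Well-rinsed granules are at least as gentle overall as tetrabutylammonium sulfite, even after a night in the fridge. The evidence is limited to solvent, so check a spiked sediment extract too.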